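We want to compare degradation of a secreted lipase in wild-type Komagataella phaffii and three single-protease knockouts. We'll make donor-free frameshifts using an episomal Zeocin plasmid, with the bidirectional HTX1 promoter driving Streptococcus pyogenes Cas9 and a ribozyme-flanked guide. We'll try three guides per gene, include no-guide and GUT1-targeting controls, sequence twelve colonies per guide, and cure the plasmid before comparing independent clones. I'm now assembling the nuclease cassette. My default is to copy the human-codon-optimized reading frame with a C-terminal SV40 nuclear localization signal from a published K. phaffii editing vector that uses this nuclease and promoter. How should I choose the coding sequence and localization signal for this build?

The tempting alternative is to recode Cas9 for K. phaffii, so let's see whether that would buy anything. Human codon usage isn't a perfect match for this yeast, and it could limit translation. But you only need enough nuclease to cut one site during colony growth, and more Cas9 can burden the cells and favor plasmids that have lost activity. Recoding also changes RNA folding and can introduce accidental termination signals. The reading frame you'd be copying comes from an editing vector for the same host with the same promoter, which is more relevant evidence than a codon score.

Then there's nuclear entry. Cas9 is far too large to diffuse in efficiently, and yeast keeps its nuclear envelope through mitosis, so the signal matters. The SV40 sequence uses the conserved importin pathway, though, and you'd be keeping it in the same position on the same protein. Adding a second copy or substituting a native signal would give you an untested fusion without fixing any identified problem.

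Could something in your application break that match? HTX1 drives the guide from its other side, and the ribozymes trim away the cap and tail that would otherwise interfere with it. None of that calls for a different Cas9 sequence. Donor-free frameshifts rely on end joining, which is the dominant repair route in wild-type K. phaffii, so your background suits the method. The protease targets change the spacer, while leaving the demands on the nuclease the same.

What if the cassette works less well in your backbone? The GUT1 control would reveal that, the no-guide control helps separate the effects of cutting from poor transformation, and three guides per gene protect against a weak spacer. Even at 30% frameshifts, twelve colonies give you about a 99% chance of finding one, and you should have several across the guides. Any burden from Cas9 should disappear with curing, before you measure lipase degradation, and independent clones guard against incidental mutations.

So I can't find a reason to redesign it. Copy the human-codon-optimized reading frame with its linker and C-terminal SV40 signal exactly as they appear in that vector, and go ahead with the build.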